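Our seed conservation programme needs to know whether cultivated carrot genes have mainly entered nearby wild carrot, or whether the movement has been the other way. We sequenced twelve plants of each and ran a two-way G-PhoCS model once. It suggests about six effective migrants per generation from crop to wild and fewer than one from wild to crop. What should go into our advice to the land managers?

Get at least three chains from different random seeds before telling anyone which way genes moved. Once exchange passes roughly one migrant per generation, the next run may give quite different numbers or make wild carrot the donor. The probable reason is that such blended gene pools fit several migration histories about equally well.

1. Convert each run separately. Crop-to-wild Nm is the mutation-scaled crop-to-wild rate multiplied by the wild population's θ, divided by 4. Use the crop's θ for the reverse. A value above about 1 puts both in doubt.
2. List all runs, since averaging conflicting ones hides the uncertainty.
3. Test the approximate threshold for your case. Simulate your population sizes, divergence time and sampling with one-way and balanced exchange at Nm of 0.01, 0.1, 1, 2 and 10. Fit each several times with unchanged settings, looking for wrong directions and spurious asymmetry.
4. Seek separate evidence of extensive exchange, such as near-zero FST.

Unless reruns and simulations both justify more, tell managers that gene flow appears high but you cannot give its exact rate or main direction.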